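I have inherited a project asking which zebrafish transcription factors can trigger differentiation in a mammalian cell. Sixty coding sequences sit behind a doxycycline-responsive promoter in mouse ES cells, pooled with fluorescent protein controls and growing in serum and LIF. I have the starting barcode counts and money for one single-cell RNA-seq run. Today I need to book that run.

My instinct is to allow four days, since foreign proteins must work against LIF. But any that act like potent mouse factors will redirect transcription within 12–24 hours. Their cells will then cycle slowly and die more, while cells with inactive proteins fill the dish. I could mistake the best-conserved activities for failed constructs. At one lost doubling a day, four days leaves me a sixteenth of their representation.

I will therefore book the run for 24 hours after doxycycline, accepting that I may miss slow factors.

That timing rests on little evidence, and I am extending it to fish proteins. Beforehand, I will induce a few likely strong and weak constructs in separate wells, recording markers, cell numbers, and death at 12, 24, 48, and 72 hours. The earliest clear response settles the booking.

For analysis, I will drop the screened genes and compare each construct with controls on standardized distance from the control centroid in principal component space. Cell counts go beside every score. A hit will mean that a program has started, and commitment will need its own experiment.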